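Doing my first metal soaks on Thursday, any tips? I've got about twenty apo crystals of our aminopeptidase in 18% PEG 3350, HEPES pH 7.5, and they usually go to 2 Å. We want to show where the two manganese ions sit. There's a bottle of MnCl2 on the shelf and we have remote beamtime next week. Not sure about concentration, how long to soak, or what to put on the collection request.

I'd start with 5 mM MnCl2 for 30 minutes.

1. Make a fresh 100 mM stock in water. Dilute into mother liquor with 20% PEG just before use, since Mn(II) slowly oxidises, and discard anything brown.
2. Try 1, 5 and 10 mM for 10 minutes and an hour, two crystals each. Freeze two unsoaked controls and save the rest. If crystals crack, step the concentration up gradually.
3. Cryoprotect in soak solution with 20% glycerol. Back-soak a few for ten seconds in manganese-free cryo to reduce surface binding.
4. Request a tunable beamline, fluorescence spectra at 12 keV (soaked and control) and collection either side of the Mn edge (6.50 and 6.60 keV). Add the Zn edge (9.60 and 9.70 keV) on the same crystal, since stray zinc can outcompete manganese, and bracket any other metal detected. Collect 360° at low dose, keeping Friedel pairs separate.

Anomalous peaks that largely vanish below the Mn edge show manganese is present. If they also drop below another metal's edge, report a mixed site.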